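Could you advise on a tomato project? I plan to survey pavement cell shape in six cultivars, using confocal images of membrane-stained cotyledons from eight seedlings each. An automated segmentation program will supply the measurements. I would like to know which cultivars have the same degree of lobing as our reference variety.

Most people would start by looking for overlap in a principal component plot. In Arabidopsis, though, such plots of PaCeQuant measurements can conceal increased lobing that hand tracing detects, and your tomato pipeline might behave similarly. Lay its outlines over the raw images. Then hand-trace every complete cell in a few fields per cultivar, with names hidden. Compare cultivars on circularity (4π × area / perimeter²) and solidity (area / convex hull area) individually, using each method. If the methods agree, keep the automation. Otherwise, hand-measure the apparent matches before declaring them alike.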